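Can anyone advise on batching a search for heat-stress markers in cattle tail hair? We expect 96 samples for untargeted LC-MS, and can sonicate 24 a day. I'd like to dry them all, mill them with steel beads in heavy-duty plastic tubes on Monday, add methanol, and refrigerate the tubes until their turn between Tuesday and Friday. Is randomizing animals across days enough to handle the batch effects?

Best answer: Keep the randomization, but look at what your samples are waiting in. Each container is scoured from inside and then left full of solvent. Mechanical damage makes it easier to extract a container's own components, and longer contact generally gives them more opportunity to escape.

Your beads will scratch the tubes, heavy-duty ones included, and the methanol will pick up plastic contaminants. These raise the background and can suppress the hair's signals. I'd suspect Friday's extracts of being worse than Tuesday's, though I can't say by how much. Randomizing stops that trend from lining up with heat stress, but a marker suppressed on all four days is still lost. You could end up reporting no response where there was one, and neither batch correction nor blank filtering would recover it.

Make Monday a dry day. After about 30 seconds of milling, tip each powder into a clean, tared microcentrifuge tube, leaving the beads behind. Don't scrape the wall or rinse out the remainder, since that brings the plastic along. Record the mass and store the powder sealed and dry. On each extraction day, add 1 mL of methanol to 24 randomized samples and their milled, mock-transferred blanks, and sonicate on ice for an hour. Then divide every intensity by the transferred powder mass instead of the starting hair mass.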